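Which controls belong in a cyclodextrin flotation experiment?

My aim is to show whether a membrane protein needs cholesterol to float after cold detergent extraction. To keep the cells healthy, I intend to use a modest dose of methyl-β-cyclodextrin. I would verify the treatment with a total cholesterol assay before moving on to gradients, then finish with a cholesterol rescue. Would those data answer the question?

Do the gradients whether or not your assay shows depletion. A modest dose can push proteins out of detergent-resistant membranes with no detectable change in bulk cholesterol, so your verification step could reject a treatment that worked.

That pattern is known for two proteins in Triton-extracted N2a cells, where the phosphatidylcholine and sphingolipid portions of total lipid also go down. Experience varies by lab, so see whether it holds in yours. Rescue won't settle the mechanism, as it succeeds in that situation too. Losses of other lipids and of unmeasured surface cholesterol both remain candidates.

Run vehicle, treated, rescued and recovery-only dishes on at least three separate occasions. For rescue, use 1 mM water-soluble cholesterol for 30 minutes at 37°C, and give recovery dishes the same time without it. Alongside flotation, assay cholesterol and measure the other two lipid classes by thin-layer chromatography, all per milligram of protein.

Claim support for cholesterol loss when nothing else falls and rescue, unlike recovery, restores both cholesterol and flotation. Otherwise, publish any shift as cyclodextrin-sensitive.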